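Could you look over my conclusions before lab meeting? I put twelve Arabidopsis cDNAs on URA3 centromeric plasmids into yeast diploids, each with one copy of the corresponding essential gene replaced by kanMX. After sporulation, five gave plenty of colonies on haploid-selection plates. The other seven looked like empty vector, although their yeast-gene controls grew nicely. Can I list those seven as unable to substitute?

Not yet. Those plates can overlook around a third of working genes, sometimes even yeast's own, and your controls show only that strong rescue is visible. Dissect all seven, with both controls, on YPD and wait a week. Start with twenty tetrads each, continuing until about fifteen wild-type spores carry the plasmid. Test every survivor, especially tiny or third ones. Repeatedly finding G418-resistant, Ura-positive, 5-FOA-sensitive spores means rescue. Finding none counts as failure only if both controls behave. That miss rate is tentative and experience elsewhere is mixed, so tally how many of your seven change.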